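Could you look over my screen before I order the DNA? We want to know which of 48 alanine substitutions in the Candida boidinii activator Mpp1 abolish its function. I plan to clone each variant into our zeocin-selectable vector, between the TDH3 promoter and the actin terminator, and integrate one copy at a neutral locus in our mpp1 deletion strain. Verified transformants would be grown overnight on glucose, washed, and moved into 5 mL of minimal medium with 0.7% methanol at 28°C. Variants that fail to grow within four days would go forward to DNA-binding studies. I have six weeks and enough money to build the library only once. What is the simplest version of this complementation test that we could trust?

Failure to grow identifies a defective variant only if wild-type Mpp1, expressed from the same cassette, restores growth. Nothing stated establishes that yet.

Most of the design is sound. Verified single copies at one locus remove dosage and position differences. Washing removes repressing glucose, 0.7% methanol at 28°C is suitable for this yeast, and stored reserves should not support sustained growth over four days. An unstable variant would score as dead, but that is still loss of function, with its cause left to the follow-up.

The promoter is harder to clear. TDH3 should remain active on methanol, but activity does not guarantee the right amount or timing. Mpp1 belongs to the methanol-induced programme, whereas this cassette would supply it during glucose growth and uncouple it from induction. Too little on methanol could prevent rescue, while premature or excessive expression could disturb adaptation or mask weak variants. These are inferred risks, but they would affect all 48 constructs in a library that can be built only once.

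The simplest trustworthy plan is to replace TDH3 with the native MPP1 promoter, taking the full upstream intergenic region, and keep the terminator, locus and growth test.

The one essential precaution is to test the wild-type construct before ordering the variants. Allow about two weeks to amplify it from genomic DNA, integrate it, and compare its methanol growth with the parental strain and the empty-vector deletion strain. Use matched starting densities and daily readings. Order only if rescue approaches parental growth and the empty vector stays negative, then carry those same strains through the screen.

Native-promoter rescue is likely, though not certain at a different locus, and the remaining schedule will be tight. Once rescue is shown, reproducible nongrowers can reasonably advance to DNA-binding studies.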